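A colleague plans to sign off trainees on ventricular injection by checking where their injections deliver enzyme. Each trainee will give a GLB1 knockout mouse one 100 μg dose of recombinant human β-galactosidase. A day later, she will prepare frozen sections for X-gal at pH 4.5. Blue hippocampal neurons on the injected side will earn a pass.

Checking the next day is customary, but it could fail trainees who inject perfectly. After this dose, hippocampal neurons are unstained at 24 hours, when color surrounds vessel-like structures, and blue at 48. Nobody should fail for that early pattern.

The delay has been judged by eye only, so an experienced operator should first dose two or three knockouts for each time. Stain these together with a neuronal marker and wild-type and untreated knockout controls. If neurons need the second day, move every trainee's assessment to 48 hours.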